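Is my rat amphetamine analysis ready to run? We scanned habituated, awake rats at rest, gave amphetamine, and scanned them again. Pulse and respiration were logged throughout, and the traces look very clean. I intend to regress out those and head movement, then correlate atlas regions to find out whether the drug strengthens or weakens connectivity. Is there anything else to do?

Best answer: Yes, add spatial independent component analysis (ICA), and see whether your answer keeps its sign. A stimulant alters movement and circulation, leaving patterned artefacts that clean traces cannot fully predict. Regions sharing an artefact look connected. With ketamine, conventional regression can give mainly increases where ICA cleaning gives mainly decreases. Whether that carries over to rats on amphetamine is uncertain, so test it.

Pick out each run's noise components from their maps, spectra and time courses. Don't trust a human-trained classifier unchecked. Then fit five models, each containing 24 motion terms:

- Use ICA noise plus physiology as your main model.
- Use ICA noise alone.
- Use physiology alone.
- Use white matter and cerebrospinal fluid alone.
- Use those tissue signals plus dummy ICA and physiological regressors, made by scrambling Fourier phases until |r| with each original is under 0.1.

Test the Fisher-transformed correlation differences across rats, controlling the false discovery rate. If the dummies mimic ICA, suspect lost degrees of freedom. Call agreeing changes robust and the others pipeline-dependent, remembering that ICA can overclean.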